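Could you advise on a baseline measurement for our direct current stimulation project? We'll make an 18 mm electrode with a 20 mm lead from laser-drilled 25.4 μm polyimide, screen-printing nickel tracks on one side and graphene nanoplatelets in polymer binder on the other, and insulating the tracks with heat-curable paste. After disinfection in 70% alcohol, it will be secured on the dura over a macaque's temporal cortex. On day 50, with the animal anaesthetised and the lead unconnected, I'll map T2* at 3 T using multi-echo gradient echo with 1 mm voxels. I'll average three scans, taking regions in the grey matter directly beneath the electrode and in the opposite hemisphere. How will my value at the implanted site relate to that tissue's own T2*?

Gradient-echo decay reflects both the tissue's own relaxation and any variation in the magnetic field across a voxel. Polyimide and a thin graphene print should disturb that field very little, but nickel is ferromagnetic. At 3 T, your tracks will be magnetically saturated and will produce steep local gradients, whether or not the lead is connected or the metal is insulated.

Grey matter T2* at 3 T is roughly 40 to 60 ms, so a frequency spread of just a few tens of hertz across a voxel shortens it substantially. The exact disturbance depends on track geometry and nickel loading, but even thin tracks could produce shifts of roughly hundreds of hertz or more a few millimetres away, where your cortex lies. Voxels of 1 mm won't overcome that, and averaging three scans will reproduce the same bias. The opposite hemisphere should be largely spared, creating an asymmetry that could be mistaken for bleeding, iron deposition or reduced oxygenation.

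I would print the tracks in nickel-free silver or carbon ink and scan the finished electrode on a gel phantom before implantation. Field-map correction may help at the margins of the artefact, but it cannot recover signal lost before the first echo.

With the nickel design, your measured value will be substantially shorter than the tissue's own T2*, and the voxels nearest the tracks may have too little signal to fit at all.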